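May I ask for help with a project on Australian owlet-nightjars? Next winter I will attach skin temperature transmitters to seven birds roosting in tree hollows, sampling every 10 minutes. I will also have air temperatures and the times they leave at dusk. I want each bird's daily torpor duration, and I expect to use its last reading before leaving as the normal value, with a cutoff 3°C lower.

First graph each record with air temperature and departures. Some wild female little brown bats at a cool site read cold for days or up to departure, lowering their cutoffs so that cold spells score as normal. If that carries over to your birds, you will miss torpor.

Mark the departure reading, mode and 80th percentile, which itself sinks unless over about a fifth of readings are warm. Keep your rule if all lie on the warm plateau. Otherwise choose one that does and report the effect. If none does, check attachment, remove faulty data and begin by trying warm spells as anchors. Flag birds without any, and test your conclusions without them. Include daily minimum skin temperatures.

The researcher writes back, "Why do those bats read so cold, and would the reason change your advice?"

The expert replies, "Extended torpor is the likeliest explanation, but loose or air-cooled tags could account for some readings, particularly at departure. A cold anchor is wrong either way. The cause does matter for which readings you keep, and tag errors affect minima too. Since a graph can't distinguish torpor from detachment, inspect doubtful tags and use only warm anchors."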